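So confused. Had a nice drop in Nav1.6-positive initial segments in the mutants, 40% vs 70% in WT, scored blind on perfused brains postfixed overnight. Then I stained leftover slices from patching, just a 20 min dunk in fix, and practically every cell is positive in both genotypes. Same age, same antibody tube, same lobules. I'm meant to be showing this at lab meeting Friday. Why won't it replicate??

Most likely it's the fixation. Nav1.6 staining is very sensitive to overfixation, and nearly every WT initial segment should be positive, so 70% suggests the overnight postfix was hiding channels. Poor detection can undercount one genotype more, even with matched processing and blind scoring, so the whole gap may be an artefact.

Before Friday, I'd do this:

1. Image the lightly fixed slices at identical, unsaturated settings and matched depth. Measure Nav1.6 intensity and length blind, per animal. Dimmer mutant segments would suggest a reduction, pending restaining.
2. Check whether perfusion dates, postfix times or storage differed by genotype.
3. Restain spare perfused sections after retrieval, trying 0.2 mg/ml pepsin in 0.2 M HCl for 5 to 10 minutes at 37°C. Recovery to nearly 100% would confirm masking and argue against a slicing effect.

To settle it, perfuse littermates with 3% glyoxal, 0.75% acetic acid and 20% ethanol at pH 5.0, postfixing overnight in the same, or with 1 to 2% PFA, postfixing for an hour at most. Which works better is uncertain, so pilot on WT, and try another antibody if positives still fall short. Assuming these are Purkinje cells, locate segments by the surrounding Kv1.2-positive pinceau (visible by P17, but check both genotypes), since ankyrin-G signal crowds the granule layer. Keep ankyrin-G for length.

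At lab meeting, show both results and say that mutant initial segments do have Nav1.6, and you have no reliable evidence yet that they have less.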